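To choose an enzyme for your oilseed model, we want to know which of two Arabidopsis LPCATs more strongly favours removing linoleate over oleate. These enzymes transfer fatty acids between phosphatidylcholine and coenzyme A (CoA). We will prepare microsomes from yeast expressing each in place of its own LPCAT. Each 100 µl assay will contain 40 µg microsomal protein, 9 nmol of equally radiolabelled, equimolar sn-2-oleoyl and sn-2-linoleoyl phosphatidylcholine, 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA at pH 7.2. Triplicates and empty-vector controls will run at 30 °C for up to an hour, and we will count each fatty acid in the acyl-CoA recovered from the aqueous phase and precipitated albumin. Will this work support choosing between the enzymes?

Removing acyl groups from phosphatidylcholine is the unfavourable direction, since it makes a thioester from an oxygen ester. Here, though, CoA is at 2 mM, twenty times the added acyl-CoA, and 1 mg of albumin is about 15 nmol, with several binding sites each. Unlabelled oleoyl-CoA can also reacylate the lysolipid, allowing exchange to continue. Transfer of just 1% would give 90 pmol of labelled product, which is readily counted, so I expect enough signal.

Does that unlabelled oleate bias the comparison? It dilutes the released oleate, but the readout is radioactivity, so dilution does not erase any counts. It also shields both labelled products from reuse. After 0.5 nmol has been released, they make up only about 5% of the acyl-CoA pool. Yeast membranes add perhaps 10 nmol of their own phosphatidylcholine, which competes with both labelled substrates and is similar for both enzymes.

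Prolonged exchange could flatten a preference. With a true twofold preference, removing 10% of the oleate corresponds to removing 19% of the linoleate, giving a ratio of 1.9. Even 20% against 36% gives 1.8. Serious compression needs a substantial approach to equilibrium, which would be evident from the fraction of label transferred and from incubations shorter than the full hour. Because each ratio comes from competing substrates in one tube, unequal enzyme expression otherwise cancels.

Finally, I consider whether the counts could be lost or come from another route. Long-chain acyl-CoA binds albumin strongly, but both the precipitate and the aqueous phase are being recovered. Fatty acids freed by yeast lipases need ATP to become acyl-CoA, and none is supplied. Baker's yeast cannot convert oleate to linoleate, and the empty vector measures any remaining background transfer.

None of these effects looks large enough to reverse a meaningful difference in selectivity. I am fairly confident that the linoleate-to-oleate ratios will support choosing between the two enzymes, and I would run the assays as described.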